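Why might a faulty protein pass a heat stability test? In dilute buffer, a variant can last as well as the normal form. Add enough polymer to imitate the packed interior of a cell and it falls behind, probably because crowding alters folding and promotes sticking. More generally, lenient surroundings can erase a difference that tougher ones expose.

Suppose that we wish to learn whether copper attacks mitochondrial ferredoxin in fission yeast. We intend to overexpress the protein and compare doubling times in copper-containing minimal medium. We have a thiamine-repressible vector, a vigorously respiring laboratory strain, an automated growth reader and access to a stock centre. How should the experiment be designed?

The evidence sought is an improvement in something that may already be amply supplied, and additions go unnoticed until demand approaches supply. The vigorous strain could be our dilute buffer, with a modest mitochondrial handicap serving as the polymer. Without that handicap, we might see no rescue and wrongly acquit ferredoxin.

Budding yeast gives grounds for this suspicion. Extra ferredoxin protects BY4741, mildly impaired by its defective respiratory regulator Hap1, but neither W303 nor cells given functional HAP1, probably because these have spare capacity. Unlike polymer, however, handicaps cannot simply be dialled up. Removing antioxidant enzymes can eliminate rescue or make overexpression harmful.

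The right host in fission yeast must be found by trial. Pilot the vigorous strain beside one with mildly reduced respiratory function and intact antioxidant genes. For each, find a copper dose that clearly slows empty-vector cells, then measure growth with and without overexpression and copper, three times independently. If neither shows rescue, test a partly disabled ferredoxin allele at a dose that barely affects its parent.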